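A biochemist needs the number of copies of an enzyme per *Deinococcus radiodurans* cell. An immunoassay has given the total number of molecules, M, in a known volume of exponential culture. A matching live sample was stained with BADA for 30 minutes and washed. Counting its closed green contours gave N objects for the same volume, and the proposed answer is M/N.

These contours arise because BADA labels peripheral wall while growing septa remain essentially dark. If a fraction f of contours enclose two sisters and the rest enclose one cell, there are N(1 + f) cells. Copy number is therefore M/[N(1 + f)], and M/N could be up to twice that.

Add 15 µM Nile Red for the pulse's last 15 minutes and count membrane-bounded cells directly. Comparing channels also checks this thinly documented pattern. After further growth without BADA, the same green versus red-only contrast shows which wall regions have lengthened.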